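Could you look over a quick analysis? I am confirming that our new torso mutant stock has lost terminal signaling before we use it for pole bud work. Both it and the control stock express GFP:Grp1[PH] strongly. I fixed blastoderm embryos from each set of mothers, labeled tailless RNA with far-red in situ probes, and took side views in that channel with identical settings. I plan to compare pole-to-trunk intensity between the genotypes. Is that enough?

Yes, it is. Pole-to-trunk ratios become misleading when the measured signal is strongly expressed GFP:Grp1[PH], which can stay polar without Torso, perhaps by binding other lipids. That readout calls for membrane-to-cytoplasm ratios in single buds, aligned on cycle 10 metaphase. Your images record tailless RNA in far red, so the sensor's location does not enter the measurement.

Go ahead with stage-matched embryos. Subtract background, divide mean pole intensity by mean trunk intensity in consistently placed regions, and compare genotypes with embryos as replicates. Loss of Torso should sharply reduce the polar signal.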